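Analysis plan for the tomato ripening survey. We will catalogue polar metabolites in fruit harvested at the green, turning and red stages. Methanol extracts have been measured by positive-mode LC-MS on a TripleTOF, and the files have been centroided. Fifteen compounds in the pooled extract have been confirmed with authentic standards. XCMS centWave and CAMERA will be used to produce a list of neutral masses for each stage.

Peak picking will start with `prefilter = c(0, 0)`. On such files, the default `c(3, 100)` can retain protonated ions yet remove the weaker adducts and fragments that CAMERA needs to calculate masses. We will list those companions from raw spectra for the fifteen confirmed compounds and accept stricter settings only if they survive. After `groupFWHM`, we will relax or omit `groupCorr` if it separates known pairs. Because support for this approach comes from few sample types, we will compare correct masses with the prefilter on and off in our pool.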